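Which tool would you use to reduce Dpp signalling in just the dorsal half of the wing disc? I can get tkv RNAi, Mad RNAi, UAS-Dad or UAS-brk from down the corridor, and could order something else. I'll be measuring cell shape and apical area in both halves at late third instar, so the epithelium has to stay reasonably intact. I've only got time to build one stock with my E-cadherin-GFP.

I'd use UAS-Dad with ap-Gal4, restricted to the last day or so with tub-Gal80ts. Dad inhibits signalling at the receptor and Mad level, acts without waiting for existing protein to decay, and lets you verify the effect with pMad. Timing matters more than the tool, because strong, prolonged loss of Dpp signalling shrinks the pouch and can cause death and extrusion.

Make your one stock the driver, with ap-Gal4, E-cadherin-GFP and a third-chromosome tub-Gal80ts, so that you can cross it to any of the four lines. Both ap and the E-cadherin knock-in are on the second chromosome, so you'll need a recombinant. If that takes too long, combine E-cadherin-GFP with a third-chromosome UAS-Dad and cross to a borrowed ap-Gal4, Gal80ts stock.

Raise larvae at 18°C and shift to 29°C for 16, 24 or 36 hours before dissection. Choose the shortest shift that clearly lowers dorsal pMad with little Dcp-1 staining and continuous junctions. Check cross-sections too, since reduced Dpp signalling can shorten cells and widen their apices, which may be your real phenotype.

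The alternatives each have a place:

- Mad RNAi is my fallback if Dad is too harsh, and a good independent confirmation. Allow about 48 hours of induction.
- The tkv RNAi suits a question about the receptor itself, but removing Tkv alters Dpp spread and could affect your ventral measurements.
- UAS-brk is useful for testing whether the effect runs through target repression, but it readily kills pouch cells and won't directly lower pMad.

If Gal80ts isn't possible, try Mad RNAi at 22 to 25°C and check tissue integrity first.

Include identically shifted driver controls, because ap-Gal4 is itself an ap mutant allele and the ventral half may respond to dorsal changes. Compare matched positions in about ten discs per genotype, excluding the rows beside the compartment boundaries. Mount with spacers so the coverslip doesn't distort apical areas, and remove the peripodial signal before segmenting.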